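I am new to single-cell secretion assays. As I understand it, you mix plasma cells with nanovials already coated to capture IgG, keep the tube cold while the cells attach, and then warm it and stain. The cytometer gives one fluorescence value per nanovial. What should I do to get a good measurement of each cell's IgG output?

Each fluorescence value builds up from IgG captured both during warming and during loading, when all the cells share liquid. Chilling leaves some release, so non-secretors can pick up their neighbors' antibody. To prevent this, give the cold cells about 25 µg/mL of unconjugated anti-IgG before they reach the nanovials. Strain and rinse it out before warming, or it will steal genuine signal. Allow only about 30 minutes at 37 °C, because longer capture compresses differences between cells. The dose is provisional, so confirm against an unblocked tube that it lowers IgG signal on IgM-positive cells.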